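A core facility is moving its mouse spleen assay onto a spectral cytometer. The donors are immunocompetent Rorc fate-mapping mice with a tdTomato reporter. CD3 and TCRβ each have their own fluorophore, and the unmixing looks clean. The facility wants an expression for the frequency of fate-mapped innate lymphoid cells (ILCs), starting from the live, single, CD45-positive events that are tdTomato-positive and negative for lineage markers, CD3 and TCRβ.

The reporter marks I ILCs and T αβ T cells. A fraction, e, of those T cells downregulates CD3 and TCRβ together, which unmixing cannot undo. The gate therefore holds I + eT cells. Because T dwarfs I, the contaminating share, f = eT/(I + eT), can reach roughly 40–80%, although evidence is limited.

These T cells retain CD5. Give it a separate fluorophore, set its boundary with a fluorescence-minus-one control and the sample's T cells, and measure f as each animal's CD5-positive fraction. Report only CD5-negative cells: ILC frequency = apparent frequency × (1 − f).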